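Dear student,

A cell biologist would naturally assume that disabling a sorting factor must slow protein export from the Golgi. Yet cells without the factor AP-1 can empty that compartment at normal speed, because cargo escapes through tubules that depend on microtubules. Disrupt the microtubules, and the defect appears.

Pharmacologists meet something similar with drugs that recruit two enzymes to destroy a protein. A version unable to recruit one can work as well as the original, probably because more of it accumulates in cells and acts through the other. In both cases, a surviving route conceals what was lost.

Now for your proposal.

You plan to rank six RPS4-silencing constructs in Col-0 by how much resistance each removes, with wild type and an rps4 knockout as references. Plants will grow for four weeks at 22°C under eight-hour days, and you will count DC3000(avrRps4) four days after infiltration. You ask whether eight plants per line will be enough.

Your counts, like Golgi emptying or protein destruction, record an outcome without revealing its route. RPS4 is your sorting factor, and Col-0's backup resistance, supplied partly by SNC1, is your set of tubules. Even perfect silencing could look like failure, and no number of replicates would recover a difference that the backup had erased.

You needn't find a drug to close this bypass, because it can be unusually sensitive to warmth. The knockout can match wild type at 22°C and be fully susceptible at 24°C, where wild type still resists. At 28°C both fail. Not every lab sees this, so pilot your two references at 22°C and 24°C, logging temperature at leaf height. Give each both avrRps4 and empty-vector bacteria, and take the difference in mean log counts as protection. If they separate at 24°C, grow and infect all your lines there, and use that pilot's gap and scatter to choose your replicate number.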